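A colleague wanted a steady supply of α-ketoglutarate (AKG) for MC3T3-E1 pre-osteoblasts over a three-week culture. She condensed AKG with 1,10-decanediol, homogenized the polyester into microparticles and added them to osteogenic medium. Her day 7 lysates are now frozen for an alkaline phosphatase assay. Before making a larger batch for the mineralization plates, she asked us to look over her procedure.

Her readings will come from cells that engulf the polyester and receive one diol with every AKG. That diol can reverse the outcome: decanediol particles suppress differentiation and amplify macrophage inflammation, whereas 1,8-octanediol particles promote differentiation with little macrophage effect. Tolerability should outrank slow release. She should remake the polymer from equimolar AKG and octanediol, stirred at 120 °C under vacuum for 36 hours. Because the evidence covers only two diols, she should confirm that alkaline phosphatase and mineralization exceed untreated, diol-only and size-matched PLGA controls before scaling up.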